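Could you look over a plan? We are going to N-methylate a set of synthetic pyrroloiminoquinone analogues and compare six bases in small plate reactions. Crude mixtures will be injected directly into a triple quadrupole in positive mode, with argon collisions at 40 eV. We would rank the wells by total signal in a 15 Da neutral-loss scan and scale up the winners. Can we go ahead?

Your readout puts the mixture through a second reaction and assumes that only the desired molecule can respond. When a detection step has other chemistry available, it can fabricate the very feature being sought. People sequencing DNA repair fragments meet this when a polymerase makes truncated copies, probably by starting at internal sites, and the truncations pass for natural cuts.

In your wells, leftover starting material enters the collision cell along with product. If it also loses 15 Da, a failed reaction could score well and be chosen for scale-up.

There is good reason to suspect this. Natural makaluvamine I, which contains no methyl, loses •CH₃ and CH₄ near 40 eV, apparently because its ring system rearranges. Those losses therefore don't prove N-methylation. The evidence comes from one QToF, so your analogues and instrument need their own test.

First run each pure starting material, plus an authentic N-methyl product, at your intended settings. Then score wells by the precursor fourteen units above the starting material, using a core-retaining fragment that also moves by fourteen. An O-methyl isomer could show those shifts too, so confirm the winners by NMR, or against a standard's retention time and spectrum, before scaling up.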